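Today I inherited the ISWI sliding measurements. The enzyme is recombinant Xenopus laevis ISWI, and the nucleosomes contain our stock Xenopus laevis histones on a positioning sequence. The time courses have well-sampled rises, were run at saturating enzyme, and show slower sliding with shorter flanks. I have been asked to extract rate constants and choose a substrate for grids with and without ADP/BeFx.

Is there any reason to replace the stock octamer? There would be if enzyme and histones came from divergent species, as with yeast INO80 on frog nucleosomes, where sliding slows greatly and a nucleotide-driven change stays hidden. Here a frog enzyme is already acting on frog histones, so I will keep them.

I will fit each curve to y = p + (y0 − p)exp(−kt), where y0 is the initial fraction remodeled and p is the plateau, and report k. Then I will freeze the long-flank complex in both nucleotide conditions.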